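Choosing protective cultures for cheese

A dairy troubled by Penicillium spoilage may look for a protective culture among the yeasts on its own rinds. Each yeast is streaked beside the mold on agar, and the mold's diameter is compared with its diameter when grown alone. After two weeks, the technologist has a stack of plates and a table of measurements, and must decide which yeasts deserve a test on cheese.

Each diameter is the product of all the growth that occurred before the reading. Mold that spreads and then lyses leaves a large dead colony, whereas mold that is merely held back leaves a small living one. Percent inhibition, 100 × (diameter alone − paired diameter)/diameter alone, therefore cannot identify lethal yeasts.

To find them, give the mold a chance to recover. Cut a standard plug from the same position in every colony, avoiding the yeast, and incubate it on fresh medium. Once plugs from mold-only plates are growing well, measure outgrowth beyond each plug and express it as a percentage of theirs. Zero suggests death, and about 100 means the effect was reversible. If yeast grows out too, the reading is doubtful.

Use at least two mold strains in triplicate, because a yeast may kill one and spare another. Include a non-antagonistic yeast to show how much inhibition any neighbor causes.

Favor yeasts that largely prevent recovery of one strain and exceed that baseline against the rest. Plates cannot establish which will preserve cheese, so test strong reversible inhibitors too, after confirming every candidate's identity and safety.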